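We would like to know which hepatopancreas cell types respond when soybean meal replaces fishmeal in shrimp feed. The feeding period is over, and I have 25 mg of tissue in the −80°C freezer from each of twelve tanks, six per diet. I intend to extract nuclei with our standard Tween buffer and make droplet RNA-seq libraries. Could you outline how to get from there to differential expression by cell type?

Take the Tween out of your extraction before you thaw any samples. In frozen hepatopancreas, nuclei come free during the thaw in buffer, and detergent can damage them too badly to sequence. No analysis will recover what is lost there.

1. Transfer frozen tissue into 1 mL of chilled, detergent-free salt-Tris with 0.01% BSA. Give it one minute with spring scissors, 30 seconds with a P1000 and 30 seconds with a P200, with no incubation afterward.
2. Remove debris with successive 40 µm and 20 µm strainers. Rinse with another 1 mL, then add 3 mL of salt-Tris wash containing 40 U/mL RNase inhibitor.
3. Centrifuge for five minutes at 500 g and 4°C, and take up the pellet in 500 µL of wash.
4. Build libraries with both diets represented in every batch.
5. Annotate cell types, sum counts by type within each tank, and compare diets with tanks as replicates.

The isolation settings have not been optimized, so rehearse on surplus tissue and proceed once staining shows clean, smoothly outlined nuclei.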